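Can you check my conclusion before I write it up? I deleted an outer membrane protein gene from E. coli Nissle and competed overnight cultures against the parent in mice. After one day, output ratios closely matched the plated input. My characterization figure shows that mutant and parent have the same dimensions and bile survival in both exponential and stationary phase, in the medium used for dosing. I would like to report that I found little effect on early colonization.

Overnight doses can mislead when a mutant is deformed or fragile during growth but recovers on entering stationary phase. Yours matches its parent in shape and bile survival in both states, so there is no sign of a weakness for the overnight culture to hide. Proceed with the usual calculation. Divide each mouse's mutant-to-parent ratio by the input ratio, and give the geometric mean with its confidence interval. If that interval lies close around one, report little effect in this model at one day, stating that the inocula were stationary-phase cultures.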